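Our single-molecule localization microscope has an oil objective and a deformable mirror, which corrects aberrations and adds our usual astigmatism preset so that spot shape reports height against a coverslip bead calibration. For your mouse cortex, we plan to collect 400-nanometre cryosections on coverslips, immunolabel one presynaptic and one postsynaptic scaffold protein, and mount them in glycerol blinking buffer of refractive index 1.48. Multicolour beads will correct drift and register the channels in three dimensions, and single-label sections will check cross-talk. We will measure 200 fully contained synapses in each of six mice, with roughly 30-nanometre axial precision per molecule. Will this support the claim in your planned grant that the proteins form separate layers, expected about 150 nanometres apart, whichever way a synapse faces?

The main optical worry is that heights calibrated with beads on glass can be wrong inside a sample, which would distort synapses whose layers are stacked along the optical axis. The error depends on refractive mismatch and depth. Your buffer is 1.48 against about 1.52 for oil and glass, a difference under 3 percent, so a 150-nanometre gap would be misread by roughly 4 nanometres. Spherical aberration grows with depth, but 400 nanometres multiplied by an index difference of 0.04 gives a path error of order 16 nanometres, a small fraction of a wavelength. The sections also fit within the usual astigmatic working range.

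Next comes whether the least favourable orientation can be resolved. With 30-nanometre axial precision, the layers are five standard deviations apart. Allowing about 15 nanometres for antibody displacement and 25 for each layer's own spread, adding in quadrature gives about 42 nanometres. That still leaves two clear peaks, and each layer's centre is located far more precisely because many molecules contribute. Synapses seen edge-on benefit from the better lateral precision.

A chromatic offset could create a false gap, while cross-talk could blur a real one. Your three-dimensional bead registration and single-label sections address both. Any residual offset would also point in a fixed direction in the microscope, whereas a true separation turns with each synapse, so it could not mimic layering across orientations.

Finally, requiring full containment favours smaller synapses, particularly among those standing on edge. That would matter for a claim about size distributions, but two layers 150 nanometres apart fit within the section when lying flat, and synapses a few hundred nanometres wide fit when upright. Two hundred per mouse should cover the range of angles, with six mice providing independent replication.

I am confident that this design can support your claim if the separation is near what you expect, since none of these errors approaches 150 nanometres. Go ahead as planned.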